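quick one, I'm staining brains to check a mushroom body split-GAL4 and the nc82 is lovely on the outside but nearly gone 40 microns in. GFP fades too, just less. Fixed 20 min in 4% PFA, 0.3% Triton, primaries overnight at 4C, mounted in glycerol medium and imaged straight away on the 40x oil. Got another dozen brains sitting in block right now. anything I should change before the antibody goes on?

Yes, give the antibodies longer. Overnight is often too short for nc82 to reach the centre. Some fading is probably optical too, especially if that's native GFP, because an oil objective loses signal with depth in glycerol. Your fixation is fine.

1. Incubate in primaries for two to three days at 4°C on a nutator, with nc82 at about 1:30 in 0.5% Triton and 5% serum. Use at least 200 µl for the dozen, and pull off any remaining trachea first.
2. Give the secondaries two to three days as well, with three or four 20 minute washes after each antibody.
3. Leave the brains in mounting medium overnight before imaging, and mount with spacers.
4. Use a glycerol or silicone objective if you have one, and ramp laser power with depth if you only need anatomy. If oil is your only option and fading persists, postfix, dehydrate, clear in xylene and mount in DPX. That needs anti-GFP staining, since it kills native fluorescence.

Meanwhile, reimage an old brain now that it has soaked. If the centre is brighter, incomplete clearing contributed. Also look at one deep slice, where a bright rim around a dark core indicates poor penetration and uniform dimness points to optics.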